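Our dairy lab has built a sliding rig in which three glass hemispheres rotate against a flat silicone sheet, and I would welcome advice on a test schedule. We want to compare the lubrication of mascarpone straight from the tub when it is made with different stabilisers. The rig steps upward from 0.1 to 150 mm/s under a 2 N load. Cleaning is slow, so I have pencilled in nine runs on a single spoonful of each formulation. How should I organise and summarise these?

An emulsion can be changed by the very sliding that measures it. Its droplets seem to coalesce and leave fat on the surfaces, and the resulting loss of friction depends on formulation. Nine runs on one spoonful could mostly characterise that deposit and conceal what your stabilisers do.

Spend the nine runs on three fresh spoonfuls instead, with three ascending runs apiece. Clean between spoonfuls, standardise the waiting time, and never run the rig in with mascarpone present. Your representative curve is the speed-by-speed mean of the three first runs, with their standard deviation.

Make separate mean curves for second and third runs. Estimate each spoonful's loss of peak friction as 1 − (third peak/first peak). Little loss, a steady peak width and no local dip in the raw first run point to a formulation that withstands shear.

Because the rig is new, try a stable Newtonian oil on an unused sheet too. Similar drift means you should condition and wash sheets beforehand. Coalescence remains an inference, which you can test by imaging rubbed and unrubbed mascarpone.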